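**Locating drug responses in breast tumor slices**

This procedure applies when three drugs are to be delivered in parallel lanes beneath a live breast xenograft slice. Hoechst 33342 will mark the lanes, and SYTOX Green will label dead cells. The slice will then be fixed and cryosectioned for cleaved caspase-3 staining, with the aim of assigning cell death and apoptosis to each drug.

Hydrating the fixed sections spreads both dyes to every nucleus, so record their patterns beforehand.

1. Measure SYTOX Green on the washed, intact live slice, since counts from dry sections are unvalidated.
2. Photograph Hoechst and the tissue outline in dry sections, without buffer or mountant, while the lanes remain distinct.
3. Immunostain, then align by tissue shape so that apoptosis cannot bias placement. This is workable, though its accuracy is undetermined.
4. Assign each drug to the center of its dry Hoechst band.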